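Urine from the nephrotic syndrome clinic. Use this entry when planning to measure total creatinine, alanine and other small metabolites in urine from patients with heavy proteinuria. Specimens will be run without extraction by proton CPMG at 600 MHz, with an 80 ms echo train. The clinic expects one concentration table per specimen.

1. Combine 400 µL urine, 200 µL of 0.1 M phosphate (pH 7.4), 50 µL of 0.75% TSP in D₂O and 10 µL of 240 mM formic acid. This supplies formate for tracking shim quality.

2. Calculate visible concentrations against formate, allowing for dilution. Albumin reduces the TSP signal, which rules TSP out for this purpose.

3. Measure full widths at half maximum, in Hz, in the specimen and in well-shimmed, protein-free standards run identically. Protein both shrinks and widens peaks, so integration alone reads low, while added width predicts the shortfall.

4. Calculate shim = specimen formate width − standard formate width, then excess = specimen metabolite width − shim − standard metabolite width. This stops poor shimming from inflating the result.

5. Multiply each visible concentration by (0.567 × excess + 0.9984). This is the essential step, bringing resolved peaks within about 10% of totals. Repeat it for every specimen, since protein loads differ.

6. Review the factors, which hold to about 2.5 in albumin solutions. Report corrected values in that range, and send larger factors and missing or heavily overlapped peaks for another assay.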